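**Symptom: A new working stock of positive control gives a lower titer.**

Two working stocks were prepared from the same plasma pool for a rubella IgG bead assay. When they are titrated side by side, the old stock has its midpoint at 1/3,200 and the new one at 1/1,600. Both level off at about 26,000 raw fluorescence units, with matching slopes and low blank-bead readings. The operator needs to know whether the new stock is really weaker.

**Interpretation.** Treat the titer difference as real, subject to normal assay variation. Midpoint comparisons become unreliable when samples plateau at widely different heights, as plasma from different donors can. In that situation, EC50 omits the height, and an integrated or single-dilution signal may represent antibody level better. These stocks come from one pool and both reach 26,000 units. Their curves differ by a sideways shift, which EC50 describes properly.

**Action.**

1. Fit both series with a four-parameter logistic model. A shared upper plateau and slope are justified here.
2. Divide the new stock's reciprocal midpoint dilution by the old stock's. The ratio is 1,600 / 3,200, so the new stock has about half the binding activity per volume.
3. Repeat with fresh duplicate dilution series to exclude a pipetting slip on the plate.
4. If the shift persists, check the preparation record for an extra twofold dilution or poor mixing after thawing.
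5. Remake the stock, and release it once its EC50 falls within the laboratory's established acceptance range.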